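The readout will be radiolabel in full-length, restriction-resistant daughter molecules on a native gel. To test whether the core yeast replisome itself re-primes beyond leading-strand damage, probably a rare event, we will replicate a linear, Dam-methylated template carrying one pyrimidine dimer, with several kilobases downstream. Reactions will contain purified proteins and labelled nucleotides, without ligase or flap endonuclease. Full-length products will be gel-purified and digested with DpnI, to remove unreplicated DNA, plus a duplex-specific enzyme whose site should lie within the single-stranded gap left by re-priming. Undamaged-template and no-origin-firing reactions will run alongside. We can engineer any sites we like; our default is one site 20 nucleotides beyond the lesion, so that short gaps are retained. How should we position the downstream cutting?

I want resistance to mean re-priming, so I need to work out which labelled molecules survive. A re-primed leading daughter has a gap over the +20 site and stays intact. Unreplicated DNA is removed by DpnI, and complete lesion bypass restores a cuttable duplex.

But what if the helicase carries on and the leading strand never restarts? That daughter has a full-length parental strand, label upstream of the lesion and single-stranded DNA all the way beyond it. It resists cutting at +20 too. Its mobility may differ, but I can't rely on native gel purification to exclude it, particularly if it greatly outnumbers re-primed molecules. It also requires both damage and origin firing, so neither control exposes it. Moving one site cannot solve this, because I need evidence of a gap followed by duplex.

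Then there is the lagging daughter. Without ligase or flap endonuclease, it retains nicks, flaps and small gaps. If a junction disrupts cutting over ten nucleotides and occurs every few hundred, a few percent could escape a single site, which might rival a rare event. The undamaged reaction would reveal that background but wouldn't remove it. Two separated sites should seldom both be disrupted, although I would lose re-priming gaps too short to span both. That seems a fair price for an interpretable positive.

To distinguish the surviving leading daughters, I can cut far downstream. Unrestarted molecules remain single-stranded there, whereas those re-primed before that point should release a labelled duplex end fragment.

I'll therefore put sites for the first enzyme at about +20 and +100, and a site for a different enzyme a few kilobases downstream. I'll isolate molecules resistant to the first digest, cut them with the second enzyme, and score the labelled distal fragment above the undamaged background as evidence of re-priming.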